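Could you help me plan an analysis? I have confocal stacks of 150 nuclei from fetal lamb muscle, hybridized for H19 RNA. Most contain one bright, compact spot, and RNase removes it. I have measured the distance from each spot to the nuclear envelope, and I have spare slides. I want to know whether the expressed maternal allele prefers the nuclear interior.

The usual approach treats each spot as the active gene, but RNA can collect elsewhere. With H19, most single spots can lie away from both alleles. Evidence for this is narrow, so test your own tissue with sequential RNA–DNA FISH.

1. Hybridize a biotinylated H19 probe to undenatured, 3D-preserved cells and develop with tyramide, whose deposit survives denaturation. Keep your RNase control and add a transcript known to stay at its gene.
2. Permeabilize again, denature, and hybridize a locus probe in another colour.
3. In nuclei showing both alleles, measure from the RNA centre to the nearest DNA centre in micrometres: d = √(Δx² + Δy² + Δz²).
4. Report the distances and the fraction within a cutoff suited to your resolution, perhaps 1 µm. The control transcript should pass.

If spots consistently adjoin a locus, measure envelope distance from that DNA signal. If many are distant, drop H19 as a tag, since even the nearest allele may not be the source. For now, your measurements describe only where the RNA lies.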